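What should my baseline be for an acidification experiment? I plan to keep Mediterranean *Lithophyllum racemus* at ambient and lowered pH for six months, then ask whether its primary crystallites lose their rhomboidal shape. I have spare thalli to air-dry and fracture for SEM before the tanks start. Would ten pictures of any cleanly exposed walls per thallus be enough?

Build the baseline tissue by tissue. Even untreated, this alga shows regular rhomboids in its hypothallus and irregular crystallites in its perithallus and often its epithallus, so mixed fields could mimic acid damage. Not every lab gets the same result, so check your spares: image all three tissues on one fracture at equal magnification, and score them blind. If epithallial and meristem walls are unclear, try the hypothallus before calling plates missing at the start. At harvest, compare treatments within matching tissues.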